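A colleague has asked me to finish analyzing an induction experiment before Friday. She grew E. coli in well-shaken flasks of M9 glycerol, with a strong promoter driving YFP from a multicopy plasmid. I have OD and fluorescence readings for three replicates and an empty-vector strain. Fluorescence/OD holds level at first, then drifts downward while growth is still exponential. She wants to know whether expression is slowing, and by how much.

A downward drift with strong expression in glycerol minimal medium makes me check which protein supplied the signal. With EcFbFP or PpFbFP, I would distrust it, because those reporters can fade under a constant promoter, partly from degradation and possibly from a lack of flavin. I would then want iLOV and a matched benchmark.

But she used YFP. It needs no flavin, is normally stable, and has the oxygen it needs in shaken flasks. It is what I would have chosen as the benchmark, so I can go ahead with the ordinary analysis without building anything.

I'll subtract the empty-vector fluorescence/OD to get c. Within exponential growth, I'll fit μ from ln(OD) against time, then fit the slope s of ln(c) separately for the level and falling stretches. Production per biomass is c(μ + s), so comparing the stretches gives the size of the slowdown. If c halves with each doubling, production has essentially stopped. I'll report the decline as reduced expression, with the spread across her replicates.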